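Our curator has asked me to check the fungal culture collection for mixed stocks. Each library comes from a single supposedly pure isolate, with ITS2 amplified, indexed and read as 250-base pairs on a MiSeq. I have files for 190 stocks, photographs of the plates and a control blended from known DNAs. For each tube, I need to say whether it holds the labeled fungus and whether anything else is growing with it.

The essential step is to trim each read by its own quality before DADA2 filters anything. Some fungi yield ITS2 reads whose quality plunges partway through. Left whole, nearly all such pairs can fail filtering or merging. In a single-isolate library, a trace contaminant could then supply most of the surviving reads, and I would condemn a good stock. An affected contaminant could equally go unseen. A looser maxEE would not mend the overlaps, and one fixed cutoff would sacrifice long amplicons.

I will work in this order.

1. I will clip primers and read-through, then view forward and reverse quality for every stock, noting drops shared by related isolates.
2. I will give all libraries the same Trimmomatic paired-end treatment, SLIDINGWINDOW:5:20, which cuts once a five-base average dips under 20. Both mates must survive.
3. I will call filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, learn errors from its output, denoise, merge and assign genera.
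4. I will divide merged pairs by raw pairs for each tube and withhold judgment on any with unusually heavy losses.
5. I will repeat everything without the window step and compute log2(trimmed relative abundance / untrimmed relative abundance) per genus and stock. Genera found only after trimming get their own list. I need counts too, since a contaminant's share will fall when the resident fungus returns.
6. I will compare my calls with the plates and the blended control, checking that it covers the genera I expect. Genome size and ITS copy number will keep its proportions from matching exactly.

If an isolate with long ITS2 disappears, I will check whether its mates still total the amplicon length plus 12 bases, then try milder trimming or forward reads alone. The collapse is unexplained and these settings are not known to be optimal, so I will finish those checks before any tube is discarded.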